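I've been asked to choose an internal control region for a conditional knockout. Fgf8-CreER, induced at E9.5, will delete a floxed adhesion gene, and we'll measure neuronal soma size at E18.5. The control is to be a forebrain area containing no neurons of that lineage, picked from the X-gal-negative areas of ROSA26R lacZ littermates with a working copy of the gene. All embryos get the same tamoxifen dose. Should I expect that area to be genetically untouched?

Tamoxifen's own effects on development are the obvious worry, but the shared dose puts them on both sides of the comparison. What gives me pause is that we are certifying tissue as unaltered because an indicator is off. An indicator of a past event has to be tripped at the time and still be working when inspected. Where it fails, altered cells get sorted into the unaltered group.

Here the indicator is lacZ, and the group is my control area. It may be untouched, but it could contain lineage neurons that have lost the adhesion gene without turning blue. That would shrink the difference between test and control. Worse, if soma size changed there, I might claim that the gene acts on cells outside the lineage.

I can't equate a ROSA26R blank with freedom from descendants. I'll start with the timing and efficiency of recombination, since good drivers give label in most adult forebrain neurons. In this lineage, pulsing at E9.5 instead of E8.5 can greatly reduce cortical and bulb labeling, so I'll compare both days and check the driver for a leftover neomycin cassette.

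There are also qualitative, unexplained signs that ROSA26R misses Fgf8-lineage neurons even at E18.5. Not every lab finds the reporter incomplete, so I'll look for myself, with a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. It won't show progenitors, but neurons are what I'm measuring. After comparing at E18.5 with identical dosing and section levels, I'll reject any candidate area labeled by either reporter.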